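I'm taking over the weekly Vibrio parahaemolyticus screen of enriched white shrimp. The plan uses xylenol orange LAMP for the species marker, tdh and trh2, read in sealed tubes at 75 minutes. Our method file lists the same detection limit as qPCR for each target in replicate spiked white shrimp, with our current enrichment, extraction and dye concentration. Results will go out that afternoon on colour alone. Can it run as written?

Stray amplicon would be the usual objection, but these tubes stay shut.

What makes me pause is that the verdict rests on a by-product. An indirect signal can stay silent while the process behind it goes ahead, and with this dye a weak reaction can build DNA without bringing the pH under 6.7. That can happen to just one primer set in food extract, unseen in tests on purified DNA, and contaminated shrimp then pass.

For it to cost me detections, though, some target would have to be less sensitive by colour than by the reference method in my actual material. The file covers exactly that: all three targets match qPCR in spiked white shrimp, prepared as mine will be. I am adding no new target or food.

I'll run it as written, with the normal controls, and report the colour negatives without a second assay.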